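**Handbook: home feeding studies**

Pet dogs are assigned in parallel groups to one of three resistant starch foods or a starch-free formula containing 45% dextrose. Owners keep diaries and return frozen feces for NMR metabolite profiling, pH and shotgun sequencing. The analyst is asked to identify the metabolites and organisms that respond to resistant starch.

1. **Summarize stool scores, fecal dry matter, intake and weight change by group first.** So much dextrose can cause diarrhea, probably osmotic. The accompanying high pH, depleted short-chain fatty acids and changed community make all other groups look improved, whatever the instrument.
2. **Divide wet concentrations by the dry matter fraction.** This adjusts for water, although it cannot make a sick group a valid baseline.
3. **Run all pairwise contrasts.** Similar starch groups that all differ alike from the formula point toward a formula effect.
4. **If the formula caused diarrhea, report it as the likely driver and reanalyze tolerated foods alone.** Use assayed resistant starch values. Fourfold differences at low doses may yield almost no change in total acids or taxa, without excluding benefits at higher doses.
5. **Read diversity beside the diaries.** Shannon diversity can increase with diarrhea.
6. **Pilot each control, preferably one based on digestible starch.** Other laboratories' findings are inconsistent, so confirm locally that stools score 3.5–4 on the scale from 1 (liquid) to 5 (hard).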